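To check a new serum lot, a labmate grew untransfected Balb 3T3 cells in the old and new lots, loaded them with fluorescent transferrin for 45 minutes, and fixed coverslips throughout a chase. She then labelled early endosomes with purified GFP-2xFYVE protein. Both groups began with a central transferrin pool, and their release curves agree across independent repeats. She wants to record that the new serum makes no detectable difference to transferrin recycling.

The natural first step is to compare the two release curves, and that is the right analysis here. The 2xFYVE probe causes trouble when living cells express it, because it sequesters PI3P and can disperse the Rab11a compartment while release remains normal. Her cells met the probe only after fixation, when trafficking had already stopped. It could not have altered the route that transferrin took.

She should finish in the usual way. For each coverslip, she should subtract background, average the total transferrin fluorescence per cell, and divide by the corresponding value at the start of the chase. She can then estimate the time to half signal for each serum in each repeat and report the difference with its confidence interval. Independent experiments are the replicates, and acquisition settings should be the same for both lots.

If that interval excludes any change large enough to matter for the lab's work, her statement stands as written. The staining gives her no reason to add probe-expression controls or repeat the experiment.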